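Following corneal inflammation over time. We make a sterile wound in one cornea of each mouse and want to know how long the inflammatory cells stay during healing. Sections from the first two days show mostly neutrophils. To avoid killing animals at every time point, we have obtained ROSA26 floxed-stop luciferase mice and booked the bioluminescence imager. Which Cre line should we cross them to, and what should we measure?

Start with LysM-Cre (Lyz2-Cre), and pilot it before breeding a cohort. Your sections suggest S100A8-Cre, but the camera also collects light from the lids and skin. In uveitis, that driver can fail to distinguish the eyes of a living mouse even when neutrophils dominate. Evidence for this ranking is thin and may not extend to the cornea, so let contrast in intact animals decide.

Image before wounding and at each follow-up, ten minutes after giving luciferin from one aliquoted batch. Shield the ears and snout, and average three or four exposures of about three minutes. Then calculate:

D = (wounded eye flux − fellow eye flux) / flux from fur on top of the head.

Background is high and shifts between sessions, so brightening from baseline alone can exaggerate the response.

Accept the line if D rises above baseline and sham values and follows flow cytometry over time. If contrast is absent, image the excised, cleaned globes. A difference that appears only then suggests masking. LysM labels myeloid cells broadly, so obtain the neutrophil share by cytometry.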